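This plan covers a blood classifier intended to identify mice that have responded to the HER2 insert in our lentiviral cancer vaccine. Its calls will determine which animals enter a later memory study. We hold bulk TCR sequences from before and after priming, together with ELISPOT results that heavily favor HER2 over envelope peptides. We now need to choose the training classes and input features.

The obvious choice is to train on baseline versus primed samples using diversity. That classifier could merely detect vector exposure, since empty vector can reduce diversity just as far, whatever ELISPOT shows.

We will instead sequence empty-vector mice, matched for production, dose, route and schedule, as the negative class. At equal depth, features will include V/J usage, total frequency in clones above 1%, and log10(D_after/D_before), where D = exp(−Σ p ln p) over clonotype frequencies. Diversity may prove least useful. Enrollment will rely on the classifier only if it separates held-out vaccinated and empty-vector animals.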